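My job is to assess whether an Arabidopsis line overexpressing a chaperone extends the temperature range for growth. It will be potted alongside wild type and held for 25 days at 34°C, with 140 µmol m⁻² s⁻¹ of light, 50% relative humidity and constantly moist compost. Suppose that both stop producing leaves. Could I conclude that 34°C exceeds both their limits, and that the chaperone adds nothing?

I'd be assigning a failure to temperature when something else moves with it. Hot air at moderate relative humidity pulls hard on any moist surface, and a living thing may run short of water before heat itself stops it. A shared bottleneck like that can hide real differences.

In this chamber the vapor pressure deficit would be about 2.7 kPa. Both lines would probably be losing water faster than their roots could replace it from the compost. I could put their limits too low, perhaps by 4°C, and discard a useful line without having tested it fairly.

So no, neither conclusion would follow. Failure at ordinary humidity doesn't establish a genotype's heat limit. Potted Arabidopsis needs 80% or more for prolonged growth above about 32°C, and can then manage about 36°C. I'll run both lines at a logged minimum of 80%, keeping some pots at 50% and the same temperature, since the threshold isn't finely established. If dry air is the obstacle, the humid plants should keep growing. Only under those conditions will I step the temperature up to compare limits.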